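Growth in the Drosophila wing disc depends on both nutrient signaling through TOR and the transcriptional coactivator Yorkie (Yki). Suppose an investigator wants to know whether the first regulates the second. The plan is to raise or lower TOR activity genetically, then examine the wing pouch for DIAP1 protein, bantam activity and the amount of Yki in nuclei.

A hasty reading would have high TOR inhibiting Yki and low TOR activating it. Abnormally high TOR lowers DIAP1 and bantam activity, probably by bypassing Yki, since transcriptional reporters show no detectable change. Low TOR makes pouch Yki more nuclear and less phosphorylated even as its targets fall. Therefore, measure several transcriptional reporters, including fj-lacZ and the diap1 enhancer reporter 2B2C-lacZ, under the same driver and temperature as the other readouts. Run Yki RNAi in parallel, set aside any reporter that ignores it, and judge Yki output by those that remain.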